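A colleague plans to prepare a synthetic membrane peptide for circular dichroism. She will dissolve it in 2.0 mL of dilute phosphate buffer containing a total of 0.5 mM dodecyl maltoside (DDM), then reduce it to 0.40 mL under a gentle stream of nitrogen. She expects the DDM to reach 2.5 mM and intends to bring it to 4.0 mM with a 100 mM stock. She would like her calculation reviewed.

Establish first whether the detergent has any way out of the sample, because that decides the whole calculation. In this plan it has none. The nitrogen carries off water, and DDM is nonvolatile, so all of it stays in the tube.

Multiplying by the fold concentration does go wrong in centrifugal filters. There, retention depends on the device and the starting concentration, and the nominal cutoff is a poor guide. Protein-free 0.5 mM DDM concentrated fivefold stays unchanged in a 50 kDa Vivaspin and roughly triples in a 50 kDa Amicon. Anyone using such a filter should measure the detergent before topping up. Her sample never meets a membrane, so she needs no trial spin or detergent assay.

The calculation runs as follows.

1. Find the amount present at the start. A volume of 2.0 mL at 0.5 mM contains 1.0 µmol of DDM. This is the total, so it already includes whatever binds to the peptide, and nothing should be added for bound detergent.

2. Evaporate gently, without splashing, and check the final volume. If it falls below 0.40 mL, restore it with water.

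3. Divide the amount by that volume. The result is 1.0 µmol in 0.40 mL, or 2.5 mM, as she expects. The phosphate also becomes five times as concentrated, which her blank should match.

4. Calculate the addition as stock volume = (target concentration × volume before addition − amount present)/(stock concentration − target concentration). This gives (4.0 × 0.40 − 1.0)/(100 − 4.0) mL, or 6.25 µL.

5. Check the result. The stock supplies 0.625 µmol, making 1.625 µmol in about 0.406 mL, which is 4.0 mM.

Her reasoning is correct. She should evaporate to 0.40 mL, add 6.25 µL of stock, mix and record the spectrum.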